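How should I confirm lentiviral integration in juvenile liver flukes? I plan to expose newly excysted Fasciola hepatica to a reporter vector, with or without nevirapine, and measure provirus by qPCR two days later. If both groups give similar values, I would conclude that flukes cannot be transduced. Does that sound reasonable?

That rule could discard a success. In intact Schistosoma mansoni larvae, nevirapine does not detectably reduce provirus signal, although drug-free larvae carry sequenced integrations. Flukes might behave similarly, so run the same drug, vector and PCR in mammalian cells, and abandon the fluke drug control if only the mammalian signal drops.

Also compare DNase-treated vector with an equal dose heated at 65°C for two hours, and sequence vector–genome junctions. Claim integration when heating removes the signal and you find the long terminal repeat's final CA joined directly to fluke DNA.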